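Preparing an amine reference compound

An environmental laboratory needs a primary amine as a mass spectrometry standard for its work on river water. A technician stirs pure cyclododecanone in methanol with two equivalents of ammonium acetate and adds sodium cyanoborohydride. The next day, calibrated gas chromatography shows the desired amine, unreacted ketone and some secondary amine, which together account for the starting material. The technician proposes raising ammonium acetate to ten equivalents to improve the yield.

The substrate is one pure ketone, and every product is accounted for. The secondary amine forms when the desired product competes with ammonia for the remaining ketone. Extra ammonium acetate shifts that competition toward the primary amine and also favors imine formation, so the proposal is sound.

More caution is needed when labeling natural organic matter. In such mixtures, raising ammonium and hydride together far beyond about 10 and 2 equivalents per sample oxygen can reduce labeling for unknown reasons, and doses must be tested on both sides. This flask contains no such mixture, and its shortfall has an ordinary explanation.

Proceed with 10 mmol of ammonium acetate, or 771 mg, per millimole of ketone in dry methanol. Add about 1 mmol of cyanoborohydride, stir at room temperature, and follow the ketone by chromatography until it is consumed or stops declining. Quench in a fume hood, because acid can release hydrogen cyanide. Make the mixture basic, extract and purify the amine, and confirm its identity before using it as a standard.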